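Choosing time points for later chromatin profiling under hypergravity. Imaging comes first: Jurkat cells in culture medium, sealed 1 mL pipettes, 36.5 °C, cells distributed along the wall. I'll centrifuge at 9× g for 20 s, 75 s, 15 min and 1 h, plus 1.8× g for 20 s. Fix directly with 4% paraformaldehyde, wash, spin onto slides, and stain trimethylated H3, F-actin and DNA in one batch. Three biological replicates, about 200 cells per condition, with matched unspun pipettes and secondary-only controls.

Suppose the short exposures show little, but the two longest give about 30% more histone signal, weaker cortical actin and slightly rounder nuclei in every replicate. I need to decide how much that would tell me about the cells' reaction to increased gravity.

Centrifugation both loads cells and settles them faster. At roughly 1–2 µm/s under normal gravity, Jurkats cross the pipette bore within an hour, or within minutes at 9× g. Could crowding explain the late changes? That would need a packed pellet, but these cells are spread along the wall, and by an hour the equally confined controls will have settled too. Fixation precedes the slide spin, which all samples share.

The result would therefore support a response to 9× g involving histone staining, cortical actin and nuclear shape, emerging between 75 s and 15 min. I'll profile 15 min and 1 h with matched controls, keeping 75 s as the early comparison.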